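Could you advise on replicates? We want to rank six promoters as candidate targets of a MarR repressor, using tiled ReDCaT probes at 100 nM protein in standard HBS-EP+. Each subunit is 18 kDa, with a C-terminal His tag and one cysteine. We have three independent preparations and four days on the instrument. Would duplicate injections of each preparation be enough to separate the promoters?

Before counting injections, consider that your detector reports mass, and nothing in the plan stops the protein units from joining together. Joined units can give large signals that say little about which target is preferred. That error can recur in every preparation, so averaging won't remove it.

HBS-EP+ has no reductant, and your lone cysteine could connect one dimer to another. An oxidized MarR repressor can give strong responses on all tiles, probably through such disulfide-linked multimers. How often this happens is unknown, but you could get six high scores with tight error bars and call every promoter a target.

Put fresh 1 mM DTT in the running and dilution buffers from the outset. Spend the first day on one promoter and an unrelated probe, at 10, 100 and 1,000 nM, with pre-reduced protein. Then run untreated protein without DTT, changing nothing else. If broad binding shrinks to a few tiles on reduction, oxidation was probably hiding the sites. Make that comparison before any attempt with dilution, salt or competitor, and set your replicate number from the scatter among the reduced runs.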